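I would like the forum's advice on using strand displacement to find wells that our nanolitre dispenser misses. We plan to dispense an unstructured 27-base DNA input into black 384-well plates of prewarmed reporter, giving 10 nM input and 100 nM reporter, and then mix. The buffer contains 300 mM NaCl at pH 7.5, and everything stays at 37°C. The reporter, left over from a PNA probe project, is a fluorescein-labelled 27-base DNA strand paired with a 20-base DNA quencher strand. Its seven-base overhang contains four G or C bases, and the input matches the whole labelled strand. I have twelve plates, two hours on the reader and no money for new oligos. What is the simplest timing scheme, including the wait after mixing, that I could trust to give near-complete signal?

I first need to know how fast the input finds the reporter. A seven-base toehold with four G or C bases, in 300 mM salt, should give a rate constant around 10⁶ per molar per second. At least 100 − 10 = 90 nM reporter remains throughout, so the rate is about 10⁶ × 9 × 10⁻⁸ = 0.09 per second, and the half-time is 0.69/0.09, or roughly eight seconds.

Could something make it much slower? The PNA history is irrelevant because all three strands are DNA. The input is unstructured, and the reporter is already warm. Its overhang could bind more weakly than I expect, so I will allow a tenfold slower reaction. Ten minutes then gives 0.009 × 600 = 5.4 time constants, leaving exp(−5.4), or about 0.5%, unreacted.

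Could the signal disappear while plates wait? The product has 27 base pairs and offers the released quencher no toehold, so reversal should be negligible. The 20-base-pair reporter should stay closed in missed wells at 37°C, and fluorescein is bright at pH 7.5. A droplet stranded on a wall might never react, but longer waiting would not reliably rescue it. I therefore see no need to match incubation times precisely.

The reader allows 120/12 = 10 minutes per plate, which should comfortably cover an endpoint read and a plate change. The incubation need not use any of that time.

I would dispense and mix all twelve plates just before the booking, keep them sealed and dark at 37°C, wait ten minutes after mixing the last, and read each once in order. I am confident this will give near-complete signal, with missed wells at reporter background, although the rate is an estimate for your sequence.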